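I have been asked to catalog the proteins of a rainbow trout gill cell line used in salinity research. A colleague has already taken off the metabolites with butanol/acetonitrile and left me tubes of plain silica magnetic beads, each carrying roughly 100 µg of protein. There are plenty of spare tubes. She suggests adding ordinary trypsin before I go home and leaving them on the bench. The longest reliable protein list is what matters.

Her plan could shorten my list by a fifth or so. It might even look better on missed cleavages, which say nothing about protein stranded on silica.

I will give each tube 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide, plus heat-stable rapid trypsin at 1:10. After 40 minutes at 60 °C and 1,000 rpm, I will acidify the supernatant with 50 µL of 2.5% trifluoroacetic acid and desalt.

The benefit is unproven for trout, so I will try four tubes each way and let identifications decide.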